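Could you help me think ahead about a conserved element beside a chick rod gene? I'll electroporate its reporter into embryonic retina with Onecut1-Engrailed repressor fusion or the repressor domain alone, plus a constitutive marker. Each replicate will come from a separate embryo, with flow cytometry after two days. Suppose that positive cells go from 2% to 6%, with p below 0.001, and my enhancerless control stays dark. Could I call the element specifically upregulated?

A tiny p-value from cytometry often raises fears that cells were counted as replicates, but your replicates are separate embryos.

Look instead at the negative control, which sits at the floor of the assay. Something with almost no activity can be multiplied severalfold and still look like nothing. Its stillness says little about whether a treatment lifts everything that is already active.

Your enhancerless plasmid is at that floor, whereas your element starts with real activity. The repressor-only arm doesn't close the gap, because it cannot reproduce broad changes that require the whole fusion. You could therefore credit this element with a response that many enhancers share.

So no, that outcome wouldn't support the claim. In this tissue, Onecut1-Engrailed can increase even a bipolar-cell enhancer's readout by about 2- to 4-fold, possibly because more cells differentiate or because activation is nonspecific. Your tripling would fall within that range, although the range rests on limited evidence and you need your own estimate.

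Run an enhancer from an unrelated retinal cell type alongside yours, in the same backbone and under both effectors, checking that it is countable at two days. Use about four embryos per condition, then repeat independently. If the reference also triples, report your element as indistinguishable from background, whatever its p-value, while allowing that a modest real response could be hidden. Call it specifically upregulated only if its significant rise clearly outstrips the reference's in both experiments.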